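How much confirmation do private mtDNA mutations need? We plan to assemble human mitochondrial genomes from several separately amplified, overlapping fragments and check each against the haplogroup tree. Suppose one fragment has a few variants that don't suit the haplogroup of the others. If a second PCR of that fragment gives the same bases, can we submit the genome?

Each fragment comes from its own reaction, so repeating one tells you about that stretch only. You can't submit yet. An odd fragment is usually the mistake, but it can also be the only piece from the right person, with all the others amplified from different DNA. In that case it repeats faithfully, and it is the rest of the genome, along with the haplogroup, that changes on resequencing. How often this happens is unsettled, and even a nearly flawless assembly can be affected.

Start with the raw reads in the overlaps on either side. Different bases at a lineage marker point to different templates, though agreement means little if no markers lie there. Then go back to the stock DNA and, alongside a blank, amplify two things: the entire odd fragment with its overlaps, and a segment from the majority that distinguishes the two candidate lineages.

Let that second segment decide. If it agrees with the assembly and the odd variants persist, evaluate them as private mutations. If it disagrees, resequence the complete genome before you name a haplogroup.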